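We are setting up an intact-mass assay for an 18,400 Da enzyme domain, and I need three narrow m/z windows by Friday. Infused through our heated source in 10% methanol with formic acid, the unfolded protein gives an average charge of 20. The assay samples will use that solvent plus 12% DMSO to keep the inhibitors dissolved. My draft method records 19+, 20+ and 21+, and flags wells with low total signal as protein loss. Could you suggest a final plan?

A quick run with that draft could flag perfectly good wells as having lost protein. At 12%, DMSO can move intensity into lower charge states, outside your windows, even though acid has already unfolded the protein. Its low volatility is no reason to assume that charge will rise.

Start by multiplying 20 by 0.85–0.9, which predicts an average of 17–18. From m/z = M/z + 1.007, the 18+ ion lies at 1023.2 and the 17+ ion at 1083.4. This estimate rests on few proteins, and other laboratories see mixed results, so test it before Friday.

The essential step is to infuse a control containing 12% DMSO in the exact assay solvent, with your final source settings, and record the entire envelope. Calculate its average charge as Σ(zI)/ΣI, where I is the intensity at charge z. Choose the three neighbouring states with the largest sum. Confirm that they include the tallest peak and that moving one charge either way gains nothing. Set your low-signal threshold from this control, then flush and rerun DMSO-free protein to check for carryover.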